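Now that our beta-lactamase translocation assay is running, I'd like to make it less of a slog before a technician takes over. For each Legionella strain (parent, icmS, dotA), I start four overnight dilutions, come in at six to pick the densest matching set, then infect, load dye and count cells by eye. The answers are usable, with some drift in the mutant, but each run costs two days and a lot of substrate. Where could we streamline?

The biggest saving is to stop counting by eye. Use black, clear-bottom 96-well plates in a bottom-reading fluorimeter, exciting near 410 nm and reading at 450 and 520 nm. Subtract cell-free dye blanks and report blue over green, with dotA as the baseline. If the icmS signal is too weak, automated imaging with CellProfiler is better at detecting a few blue cells.

Next, measure each strain's growth once and time the inoculation so cultures reach late exponential phase at a convenient hour. Starting from single-use frozen aliquots and patches of a fixed age, two dilutions should suffice. Choose by a set OD window, while density is still rising. Picking the densest set may explain the drift, because icmS mutants degrade the coupling protein DotL on entering stationary phase, lowering export even of IcmS-independent effectors. Dot/Icm already works before then, so with an inducible fusion, add IPTG about 2.5 hours before harvest and don't wait for peak motility.

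To save substrate, load 10 µL of 6X mix onto 50 µL per well, or use half-area plates. Try half-strength dye, keeping probenecid to limit efflux, and store the stock in small, dark aliquots.

Seed cells when you start the cultures, so the first day takes about an hour. The next morning, induce, spin on the bacteria at your usual MOI, infect for an hour, and load for 90 to 120 minutes at room temperature in the dark.

Before handing over, run both versions side by side twice, and use those results to write pass criteria for parent and dotA. Include an IcmS-independent control such as RalF, and harvest earlier if the icmS mutant delivers less of it than the parent.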